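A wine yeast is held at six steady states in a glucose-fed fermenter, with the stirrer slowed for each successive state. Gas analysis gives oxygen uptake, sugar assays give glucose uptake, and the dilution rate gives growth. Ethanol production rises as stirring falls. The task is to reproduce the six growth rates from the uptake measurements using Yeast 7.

Growth requires ATP. Oxygen uptake caps respiration, so surplus glucose must be fermented for much less ATP. An optimizer will therefore exploit any spurious energy source as the glucose-to-oxygen ratio rises, even with both uptakes fixed. Yeast 7's loop through the unsupported mitochondrial aspartate transporter r_1117 probably acts this way. Hence, fix both uptakes, set r_1117's bounds to (0, 0) throughout, and maximize growth.

Any loop needed for optimal growth must survive minimizing total absolute flux at that optimum. If high-ratio overprediction remains, search that minimized solution for unsupported loops before adjusting ATP maintenance.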